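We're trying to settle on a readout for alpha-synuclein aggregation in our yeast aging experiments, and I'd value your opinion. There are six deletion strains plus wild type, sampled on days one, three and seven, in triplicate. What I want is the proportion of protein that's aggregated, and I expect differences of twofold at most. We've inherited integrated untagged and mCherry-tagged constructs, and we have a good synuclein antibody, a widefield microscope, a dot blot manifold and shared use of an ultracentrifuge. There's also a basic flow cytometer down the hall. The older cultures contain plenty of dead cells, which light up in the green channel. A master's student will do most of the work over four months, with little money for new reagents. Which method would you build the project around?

I'd use sedimentation and western blotting of untagged synuclein, which gives a proportion without tag artifacts or autofluorescence.

1. Bead-beat about 10 OD units with protease inhibitors and clear at 500 g for five minutes.
2. Add 1% Triton X-100 to release membrane-bound synuclein, save some total, and spin at 100,000 g for 45 minutes at 4°C.
3. Blot equivalent supernatant and pellet amounts beside a dilution series. Fix membranes in 0.4% paraformaldehyde for 30 minutes to retain synuclein.
4. Report pellet divided by pellet plus supernatant.

Pilot replicate wild-type samples to confirm you can resolve twofold, then process the 63 frozen cell pellets in balanced batches. Record viability, since dead cells can inflate insolubility. Dot blotting the fractions saves time once validated against westerns. Keep mCherry imaging for confirmation, as foci often represent vesicle clusters.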